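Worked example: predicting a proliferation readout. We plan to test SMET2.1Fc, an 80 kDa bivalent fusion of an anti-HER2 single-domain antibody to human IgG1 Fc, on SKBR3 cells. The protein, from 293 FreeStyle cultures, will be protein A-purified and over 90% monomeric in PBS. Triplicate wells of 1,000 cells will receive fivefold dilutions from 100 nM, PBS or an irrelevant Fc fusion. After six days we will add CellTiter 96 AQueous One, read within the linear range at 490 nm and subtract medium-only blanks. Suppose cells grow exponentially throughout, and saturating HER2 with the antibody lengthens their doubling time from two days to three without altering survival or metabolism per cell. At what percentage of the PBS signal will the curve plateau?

I start with cell numbers. Six days gives the PBS wells three doublings, to 8,000 cells, and the saturated wells two, to 4,000. With unchanged metabolism per cell, a linear readout and blanks subtracted, absorbance follows those counts.

Could aggregates add inhibition of their own? The top dose is 8 µg/mL, so non-monomeric protein is below 0.8 µg/mL and falls fivefold at each step. That is very little for nonspecific toxicity. Aggregates might cluster HER2, which the irrelevant fusion would not reveal, but they would compete with excess bivalent monomer, and the growth rate at saturation is already given. I see no reason to adjust for them.

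I also wonder whether these HER2-rich cells could deplete the antibody. At roughly two million receptors each, 4,000 cells carry about 13 femtomoles, against 10 picomoles of antibody in an assumed 100 µL at the top dose. That leaves ample excess even with receptor turnover.

I therefore expect the curve to plateau at about 50% of the PBS signal, the ratio of 4,000 to 8,000 cells, with the irrelevant fusion staying near 100%.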